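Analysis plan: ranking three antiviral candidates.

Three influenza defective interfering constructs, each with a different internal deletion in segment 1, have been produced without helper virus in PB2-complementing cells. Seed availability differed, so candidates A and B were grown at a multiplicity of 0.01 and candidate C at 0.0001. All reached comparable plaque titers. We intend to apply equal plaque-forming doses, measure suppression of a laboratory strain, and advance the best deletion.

An immediate ranking could blame C's deletion for a weakness caused by its production. Complementing cells make segment 1 dispensable, so plaques need not contain it. At very low multiplicity, particles without it probably spread, and suppression can fall over tenfold at an unchanged titer.

We will therefore regrow all candidates at tenfold steps from 0.1 to 0.0001, harvesting each culture at its plaque titer peak. For each harvest, replicate RT-qPCR will give deletion-junction copies divided by the mean copies of segments 5 and 8. A declining ratio with concordant references will indicate probable segment loss. RT-PCR of all segments will check for additional deletions.

The primary outcome will be infectious virus release from non-complementing cells challenged at multiplicity 0.01, counted by plaques on non-complementing cells. A heavy challenge could conceal differences. Candidates will be ranked on interference under their best production conditions, supported by RNA content and titer.

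The multiplicity effect has been characterized for only one construct, so we will verify the ranking with independent preparations.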